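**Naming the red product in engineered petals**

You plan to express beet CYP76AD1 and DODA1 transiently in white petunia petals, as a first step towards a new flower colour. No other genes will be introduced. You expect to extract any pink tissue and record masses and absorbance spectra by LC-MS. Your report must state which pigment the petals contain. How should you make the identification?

Use retention time as well, because betanin and gomphrenin I both show m/z 551.1 and a 538 nm maximum. In Nicotiana benthamiana leaves, transient expression of this pair gives gomphrenin I as the main betacyanin. Petunia may differ, so treat that outcome as a risk to check.

Inject both standards alongside the petal extract. An RP18 column separates them with 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. Once you see two resolved standard peaks, report the compound whose retention time, mass and spectrum your pigment matches.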